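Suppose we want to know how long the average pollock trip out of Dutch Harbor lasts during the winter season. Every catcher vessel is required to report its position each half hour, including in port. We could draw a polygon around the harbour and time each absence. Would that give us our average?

Not reliably. Roughly one trip in eight can have no in-port record at its start or finish, probably mostly because transmission lapses. Miss a call, and your polygon turns two trips into one long one. So look for the calls you cannot see. At each port, tune thresholds for distance, speed and time between records, and use them together to infer visits. Take missing end ports from landing receipts. Then add the travel time to or from the dock. Durations built this way generally match observers' figures across the fleet, so average those.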